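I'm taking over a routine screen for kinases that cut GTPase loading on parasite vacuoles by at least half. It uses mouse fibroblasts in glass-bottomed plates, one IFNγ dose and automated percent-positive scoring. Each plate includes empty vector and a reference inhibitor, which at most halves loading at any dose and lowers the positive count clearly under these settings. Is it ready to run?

A single dose and a binary score make me pause, because an output with capacity in reserve can ignore a sizeable loss. A reporter for bacterial secretion misses modest inhibitors, probably because it responds only to a strong block. With vacuoles, heavy induction can obscure inhibition, while thinned coats go on scoring positive.

All of that requires an assay that stays put under partial inhibition. Ours moves clearly with a reference no stronger than the hits I'm seeking, at the same dose and scoring threshold. The plateau that would hide them is therefore absent. I'll run the screen as it stands and call hits from the positive fraction.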